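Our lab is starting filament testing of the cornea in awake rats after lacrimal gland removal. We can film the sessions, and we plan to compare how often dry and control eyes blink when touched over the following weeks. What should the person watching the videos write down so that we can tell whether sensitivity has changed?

Have them answer two questions per touch. Did a blink begin while the filament was pressing? Did a new one begin immediately after it lifted?

Use the percentage of touches with a pressure blink as sensitivity, and show the release-only percentage and their total beside it. Around a week after surgery, dry eyes can respond less than controls during pressure yet frequently blink on release, so lumping these together can make a deficit resemble hypersensitivity. Support for this is still limited, so compare the scores at each of your time points.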